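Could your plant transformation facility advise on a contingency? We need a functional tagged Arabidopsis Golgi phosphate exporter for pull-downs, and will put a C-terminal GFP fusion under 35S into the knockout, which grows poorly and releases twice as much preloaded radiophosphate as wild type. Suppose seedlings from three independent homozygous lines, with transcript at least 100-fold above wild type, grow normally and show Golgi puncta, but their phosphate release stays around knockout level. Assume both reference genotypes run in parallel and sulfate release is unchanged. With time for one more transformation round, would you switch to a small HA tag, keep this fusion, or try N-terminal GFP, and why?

Normal growth in three independent lines indicates that the fusion supplies the function whose absence stunts the knockout, and the puncta suggest that much of it reaches the right compartment. Agreement among lines makes an insertion effect unlikely. Parallel reference genotypes exclude a shifted assay baseline, and unchanged sulfate release argues against general leakiness. The high phosphate release is therefore probably real and specific.

One reading is that GFP impairs transport, leaving enough activity for growth but too little for phosphate retention. That remains possible, but it assumes that release has the same cause in the transgenic lines as in the knockout. The lines differ from wild type in dose as well as in the tag, with at least a hundredfold excess of transcript for a protein that itself moves phosphate.

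Without the transporter, phosphate liberated in the Golgi lumen may escape by secretion instead of being recovered. With a large excess, the transporter could disturb phosphate distribution or spill into later compartments and the plasma membrane, opening another route out of the cell. A small surface pool could easily go unseen beside bright puncta. Both absence and excess could thus raise phosphate release without affecting sulfate, and the similar values need not reflect a shared mechanism. Transcript abundance does not prove protein excess, but an active, overproduced fusion explains the restored growth and persistent release together.

Switching to HA under 35S would retain the suspected cause and could reproduce the same ambiguity. N-terminal GFP would do likewise, while putting an untested modification on a protein whose targeting already appears satisfactory. Lower expression addresses the dose directly and should also reduce spurious partners in pull-downs, with lower yield offset by using more tissue.

Keep the C-terminal GFP fusion, and use the last round to express it from its native promoter in the knockout, choosing lines with near-wild-type expression. Repeat the release assay on those lines. If growth and release are both normal, use them for pull-downs; if release stays high, treat the fusion as only partly functional and its interactors as provisional.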